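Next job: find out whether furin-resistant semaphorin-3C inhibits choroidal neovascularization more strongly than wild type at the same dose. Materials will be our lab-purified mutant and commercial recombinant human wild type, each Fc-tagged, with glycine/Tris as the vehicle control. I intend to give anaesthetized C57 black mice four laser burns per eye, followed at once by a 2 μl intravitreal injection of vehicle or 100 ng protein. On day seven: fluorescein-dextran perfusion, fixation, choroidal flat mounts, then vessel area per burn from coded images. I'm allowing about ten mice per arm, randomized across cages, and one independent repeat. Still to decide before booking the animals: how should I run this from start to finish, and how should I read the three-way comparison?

The proteins come from different sources, so could preparation quality pass for a furin effect? That would take a substantial dosing error or contaminant. Both carry Fc, and routine preparation covers the rest: confirm sequences, compare concentration and integrity on one gel, check that endotoxin is low, and put both in the same vehicle at 50 ng/μl. With that done, the comparison is fair.

Use mice matched for age and sex, mix arms within each session, and code the syringes. Place burns evenly around the optic nerve, avoiding large vessels, with a bubble confirming rupture of Bruch's membrane. Inject slowly and pause before withdrawing to limit reflux. Fix exclusions beforehand: no bubble, major haemorrhage, merged lesions or lens injury. On day seven, perfuse, fix and mount identically, then measure with one threshold rule.

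Burns within an animal are not independent, so average them per mouse, giving about ten values per arm. Compare arms by ANOVA with Tukey intervals, treating the repeat as a block.

Each protein against vehicle tells me whether it inhibits, but only mutant against wild type answers the question. If both beat vehicle without separating, both work and no advantage is established. If neither does, inhibition is undetected at this dose. Book the animals as planned: smaller lesions with mutant than with both wild type and vehicle, reproduced in the repeat, mean stronger inhibition at 100 ng.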